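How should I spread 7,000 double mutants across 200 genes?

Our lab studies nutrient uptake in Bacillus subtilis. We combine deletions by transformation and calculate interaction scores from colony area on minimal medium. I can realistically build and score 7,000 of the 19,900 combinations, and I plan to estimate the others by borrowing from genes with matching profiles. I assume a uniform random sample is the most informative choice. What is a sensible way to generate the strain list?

Randomly choose 36 genes and combine each with every other gene, including the other 35. That takes 36 × 164 + 36 × 35/2 = 6,534 strains. Use the remaining 466 for random pairs among the 164 genes outside this panel.

The trouble with uniform sampling is that two profiles can be matched only where both have data, and this overlap falls with the square of coverage. At your 35%, it averages 200 × 0.35², or about 25 partners. The panel raises it to 36, which probably helps you borrow from the right genes. Uniform sampling would be my choice at 60% coverage or more, but a panel can do better once at least half the map is blank.

Rank neighbors by Euclidean distance adjusted for overlap, and regress measured scores on neighbors' scores. Keep the 466 entirely out of those calculations, then see how well their predictions correlate with the measurements.

The advantage hasn't appeared consistently across labs. If you have a similar, nearly complete dataset, repeatedly hide 65% in each pattern and compare before building strains.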